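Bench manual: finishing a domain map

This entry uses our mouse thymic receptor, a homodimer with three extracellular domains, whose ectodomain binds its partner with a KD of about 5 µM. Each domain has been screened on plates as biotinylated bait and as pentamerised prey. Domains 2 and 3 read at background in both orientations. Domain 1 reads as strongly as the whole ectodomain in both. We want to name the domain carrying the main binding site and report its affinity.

The usual approach is to take the plate hit forward to surface plasmon resonance (SPR), and its weakness is that plates can miss a binding domain cut from a homodimer. When the intact protein binds and no fragment accounts for it, the negatives need SPR before anyone builds dimers or proposes a shared site. Here domain 1 binds by itself in both orientations, so the screen has not lost the interaction. Confirm the hit as usual.

1. Capture about 150 response units of biotinylated tag alone on a streptavidin chip. This surface corrects for bulk signal and binding to the tag.
2. Capture domain 1 and the whole ectodomain in separate channels, each at reference capture × construct mass / reference mass. Equal molar loading in the same orientation makes the comparison fair.
3. Gel-filter the monomeric partner immediately before the run, because multimers make binding look tighter.
4. Inject 0.5 to 50 µM partner to bracket the expected KD. Use 20 µl/min for plateaus and 100 µl/min for kinetics, where faster flow reduces transport effects.
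5. Subtract the reference and fit R = Rmax × C / (KD + C), where C is partner concentration. Compare both KD and dissociation rate between the surfaces, because pentamer avidity can hide affinity differences on plates.
6. Compare fitted Rmax with captured response × partner mass / fragment mass. A low ratio with a normal KD suggests that only part of the captured protein is active.
7. Confirm that duplicate injections superimpose after regeneration, and repeat with independent preparations, to exclude surface decay and batch effects.

If domain 1 binds specifically and saturably with near-intact affinity, report it as carrying the main site. No engineered dimers are needed for that conclusion, although it does not show that dimerisation is dispensable. For domains 2 and 3, write that binding was not detected in the plate assay.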